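How can something happen and leave no trace in the assay built to detect it?

In kidney chips, a compound may kill cells without increasing KIM-1 in the outflow. This injury marker has to be made and then shed, and some compounds possibly interfere with shedding. Staining for dead cells reveals the damage.

In gels containing bacterial walls, a weak wall-cutting enzyme may produce no clear band, probably because the tightly linked material survives a few cuts. Looser walls can reveal it. Both assays depend on a second event.

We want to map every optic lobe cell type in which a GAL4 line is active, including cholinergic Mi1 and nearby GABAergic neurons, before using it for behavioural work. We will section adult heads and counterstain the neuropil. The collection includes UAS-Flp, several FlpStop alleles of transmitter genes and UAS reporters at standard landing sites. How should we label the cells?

A FlpStop reporter would add further events too.

| Case | Of interest | Also required |
|---|---|---|
| Chip | Injury | Marker release |
| Gel | Cutting | Loss of wall |
| Fly | GAL4 activity | Inversion and expression within the host gene |

The map could omit whole cell types, making the driver seem more specific than it is.

Gad1 and VGlut alleles label no Mi1 cells despite GAL4 and Flp, while ChAT labels most. Silent host loci probably silence their reporters, so suspect that ChAT would in turn miss GABAergic cells.

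Make the map with UAS-GFP at a well-characterised permissive site. If you add a FlpStop allele, predict its labelling separately for each cell type from host-gene expression. Cross any dark allele to nSyb-GAL4 with UAS-Flp before rejecting it, expecting a locus-specific pattern.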